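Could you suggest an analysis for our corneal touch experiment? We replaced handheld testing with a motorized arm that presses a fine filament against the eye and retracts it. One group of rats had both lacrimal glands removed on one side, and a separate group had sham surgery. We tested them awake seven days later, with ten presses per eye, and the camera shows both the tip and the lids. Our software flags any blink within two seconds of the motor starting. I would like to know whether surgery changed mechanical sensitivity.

Those flags could make a less responsive eye look hypersensitive. A week after gland removal, rats can blink less than controls under pressure yet blink often as the filament leaves, and your window can capture both.

Mark actual contact and tip departure on each video. A closure beginning between those frames is a pressure blink, even if it dislodges the tip. A new closure just after departure is a release blink. Half a second is an untested starting window, so settle it on blinded pilot clips.

Label each press as pressure only, release only, both, or neither. For N valid presses, sensitivity is 100 × (pressure only + both) / N. Also report 100 × release only / N and the sum of the two scores. Check that shams respond to about half the presses, and compare with equally long unstimulated windows.

If sensitivity falls while the sum rises, report reduced pressure responses with increased release blinking. Evidence for this reversal is narrow, so let the separate scores show whether it occurs on your rig.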